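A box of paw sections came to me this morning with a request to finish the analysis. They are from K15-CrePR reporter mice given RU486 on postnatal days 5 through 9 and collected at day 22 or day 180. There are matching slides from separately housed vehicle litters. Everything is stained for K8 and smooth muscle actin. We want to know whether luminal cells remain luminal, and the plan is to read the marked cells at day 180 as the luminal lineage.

The dosing dates fall within gland morphogenesis, when this driver appears to favor luminal cells. I would distrust the planned reading after adult induction, which also marks persistent myoepithelial cells and can imitate bipotency. These mice received the drug only as pups, and growing older afterward does not amount to a second induction. I can analyze the cohort as planned.

I will begin with confocal stacks of the day 22 slides. Experience with this window varies among labs, so the routine baseline count doubles as my own check. For each mouse, I will divide marked actin-positive myoepithelial cells by all marked coil cells, expecting almost zero and much more luminal label than in vehicle sections.

Then I will repeat the counts at day 180, recording coil, duct and epidermis apart. If the coil label remains in K8-positive cells, I will report that the traced population stayed luminal. I would raise a change of fate only for myoepithelial labeling greater than the baseline and the aged vehicle slides could account for.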